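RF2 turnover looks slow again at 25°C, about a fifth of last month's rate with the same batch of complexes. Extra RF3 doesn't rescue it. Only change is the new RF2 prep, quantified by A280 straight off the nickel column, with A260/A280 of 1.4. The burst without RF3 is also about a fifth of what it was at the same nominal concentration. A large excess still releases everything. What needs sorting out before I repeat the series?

Sort out the active RF2 concentration first. Without RF3, the burst roughly counts active RF2, so a fivefold drop in both burst and rate suggests you are adding a fifth as much working factor, with normal turnover per molecule. Complete release in excess fits that.

1. Remove the nucleic acid. Clean protein has an A260/A280 near 0.6, and 1.4 suggests your A280 is inflated roughly two- to threefold. Rebind to nickel and wash with 1 M NaCl, adding anion exchange if the ratio stays above 0.7. Avoid RNase, since carryover would damage your complexes.
2. Dialyze out the imidazole, which can also add absorbance, and remeasure by Bradford. Run a gel beside last month's prep or BSA standards, since contaminants or truncation could explain the remaining gap. This is also the quickest check today.
3. Titrate RF2 against excess complexes without RF3, using three or four concentrations. Extrapolate each slow phase to time zero, and take the active fraction from the slope of burst against RF2 added. If it stays low after cleanup, remove aggregates by gel filtration or make a fresh prep.

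Then repeat one of last month's conditions at matched active concentration, and run the series if the rates agree. If release itself remains slower, check the expression strain and PrmC coexpression, because overproduced RF2 is often undermethylated.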